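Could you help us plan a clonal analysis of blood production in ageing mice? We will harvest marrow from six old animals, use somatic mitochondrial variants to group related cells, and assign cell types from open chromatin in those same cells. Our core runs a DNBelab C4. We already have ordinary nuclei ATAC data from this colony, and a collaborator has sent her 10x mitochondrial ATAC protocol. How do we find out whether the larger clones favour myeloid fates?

Fix whole cells in cold absolute methanol, replacing your collaborator's formaldehyde step. Clone assignment depends on mitochondrial coverage per cell. On C4, formaldehyde can leave under a fifth of fragments mitochondrial, possibly because crosslinks obstruct the polymerase, so variant carriers get missed. With methanol, expect about half in marrow.

Give washed cells 10 minutes on ice in 1 mL of precooled methanol, then wash in cold PBS. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Wash three times without detergent before tagmentation.

Evidence for this swap is limited, so pilot it first. Check mitochondrial depth, compare peaks with your nuclei data, and include a human–mouse mixture, since leaked mtDNA can mimic shared ancestry.

Then align with nuclear copies of mtDNA masked, group cells by well-supported variants, and compare each clone's myeloid share with that animal's overall share. Confirm very rare variants with a sensitive independent assay before letting them define clones.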